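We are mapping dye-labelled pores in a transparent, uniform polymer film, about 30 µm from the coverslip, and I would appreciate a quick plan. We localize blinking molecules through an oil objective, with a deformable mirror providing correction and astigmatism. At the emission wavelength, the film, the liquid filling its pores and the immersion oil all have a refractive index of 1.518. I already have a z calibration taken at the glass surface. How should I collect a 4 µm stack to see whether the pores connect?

Your film and pore liquid match the oil at 1.518, so the ordinary procedure applies. Astigmatism has to be increased with depth when an index mismatch builds up spherical aberration, whose uncorrected higher orders weaken spot ellipticity. Your sample has no such mismatch to accumulate over 30 µm. Optimize the mirror at the site, add the amplitude used for your surface calibration, and verify that a known stage step gives an equal z shift. Then record overlapping planes, assign z from the existing curve, correct drift and merge before tracing the pores.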